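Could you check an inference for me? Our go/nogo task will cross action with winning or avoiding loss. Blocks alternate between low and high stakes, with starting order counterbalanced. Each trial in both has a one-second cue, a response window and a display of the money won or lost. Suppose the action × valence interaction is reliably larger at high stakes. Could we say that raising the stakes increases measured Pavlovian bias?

With alternating blocks, I first ask whether the switch also changes what people can know about their results. Hiding consequences may lower their sense of control or make them cautious. In this task it tends to reduce pressing mainly for loss cues, enlarging the bias score even as accuracy improves, and that could pass for an effect of stakes.

It requires blocks in which outcomes go unseen, though, and yours appear on every trial. So yes, draw the ordinary conclusion. Fit accuracy on action, valence, stakes and centered block number, with their interactions and participant random effects, and report the action × valence × stakes term as the effect of stakes on measured bias.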